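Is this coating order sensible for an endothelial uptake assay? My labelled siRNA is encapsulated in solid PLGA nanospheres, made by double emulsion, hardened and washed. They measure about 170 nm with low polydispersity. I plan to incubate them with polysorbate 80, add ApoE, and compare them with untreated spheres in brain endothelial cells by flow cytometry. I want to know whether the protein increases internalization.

Yes, keep that order. The time to worry about polysorbate 80 is when the carrier is a polyplex, formed just by attraction between siRNA and a polycation such as PEI. There the surfactant can wipe out uptake despite normal size and charge and better ApoE binding, so the protein should be added without it.

Your RNA sits inside hardened PLGA. That matrix doesn't depend on charge pairing to stay intact, and precoating is well established for solid particles.

Incubate with polysorbate according to your protocol, remove the excess, add ApoE, and wash away unbound protein. Recheck size for aggregation, and confirm adsorption by running the washed pellet on SDS-PAGE next to an ApoE standard.

For the assay, match the siRNA dose across untreated, surfactant-only and fully coated spheres, measuring loading after the washes. Use trypan blue with a dye it quenches so that particles on the cell surface don't count as internalized. The difference between the last two groups tells you what ApoE contributes.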